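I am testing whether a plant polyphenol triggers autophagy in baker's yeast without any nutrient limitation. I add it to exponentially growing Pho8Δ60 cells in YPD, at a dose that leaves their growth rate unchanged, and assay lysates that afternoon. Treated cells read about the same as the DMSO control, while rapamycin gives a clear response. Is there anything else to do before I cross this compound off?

Retest it in cells that have stopped dividing. The assay measures a stock of activated enzyme, and each doubling halves the concentration of what has already been made. Signal above background levels off near flux × doubling time / ln 2. In YPD, a compound driving a fifth of the starvation flux would give only about a tenth of a four-hour starvation response, which is easy to miss.

Unchanged growth is no protection, since dilution narrows the gap between treatments while background stays put. Rapamycin both induces strongly and slows growth, so it says little about sensitivity in your cultures.

1. Maintain three or more cultures in log phase overnight at 30 °C. Include synthetic medium if you can, as slower growth helps.
2. Adjust to OD600 0.3, take a baseline sample, and divide into compound and DMSO arms.
3. Make fresh 2 M hydroxyurea in the same medium. Add one volume to nine volumes of culture from each arm, giving 200 mM. Rapamycin cannot serve as the arresting agent because it induces autophagy.
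4. Give parallel portions plain medium and dilute them as needed, maintaining the compound dose. Starve another portion of nitrogen for four hours.
5. Collect 15–20 OD units at four and eight hours, following OD to verify that growth slows.
6. Compare activity per milligram of protein between the arrested arms. Look for a rise with compound while DMSO stays at baseline. If hydroxyurea with DMSO also rises, stress confounds the result.

Blot for Sch9 phospho-Thr737 alongside starved cells to check that hydroxyurea leaves TORC1 active. A bulk response should need Atg17 but not Atg19. Autophagic bodies in electron micrographs of pep4Δ cells given only the polyphenol would show that induction does not need the arrest.

These checks matter because the method comes from a single Atg13 mutant, and using it for compounds is an extrapolation. Arrested cells also keep gaining mass, so do not quote an absolute flux. If the signal stays flat after arrest, you have much better grounds to drop the compound.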